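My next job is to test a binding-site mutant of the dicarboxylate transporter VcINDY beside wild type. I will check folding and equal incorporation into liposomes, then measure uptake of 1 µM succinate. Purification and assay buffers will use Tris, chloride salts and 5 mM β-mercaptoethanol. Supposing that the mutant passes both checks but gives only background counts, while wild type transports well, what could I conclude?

There is a millimolar additive beside a micromolar substrate, the sort of imbalance that lets a weak ligand fill a site and make working protein look dead. TCEP at 5 mM silences this transporter, probably because its three carboxylates allow it to pass for succinate.

That kind of mimicry needs the acidic groups, though. My reductant is β-mercaptoethanol, which has no carboxylates and does not inhibit VcINDY at 5 mM. Tris and chloride have none either, so there is no such impostor in these buffers.

I can run the comparison as written and read it in the ordinary way. The mutation would severely impair uptake at 1 µM succinate, although that measurement alone would not tell me whether binding or a later transport step was affected.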